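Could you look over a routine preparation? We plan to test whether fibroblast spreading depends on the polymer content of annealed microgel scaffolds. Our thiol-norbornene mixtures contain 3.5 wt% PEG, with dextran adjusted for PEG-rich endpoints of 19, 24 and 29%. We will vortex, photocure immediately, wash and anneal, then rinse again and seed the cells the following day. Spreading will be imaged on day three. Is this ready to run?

Light damage is the usual concern, but your cells arrive a day after all the curing is over. I am more troubled that the groups are defined by what the liquids would become if left alone, although you set them just after shaking. When solidification outruns separation, the product records the disturbed mixture, and a phase diagram can be a poor guide to it.

Your vortex probably homogenizes the phases in part, and the lamp locks that in. With 3.5% PEG in every tube, you should get three scaffolds of similar polymer content. If the cells spread alike, you could conclude that they ignore a variable that you had hardly varied. If they differ, you might credit polymer content for an effect of stiffness, which tends to fall as the ratio of dextran-rich to PEG-rich volume rises.

So revise the recipes first. Pellets made this way gain polymer roughly linearly with overall PEG, and endpoints don't predict them. Use 2.2, 3.5 and 5.3% PEG, with enough dextran to stay well inside the two-phase region and keep its phase in excess. One shared tie-line is fine. Vortex and cure each tube individually, because a wait of around 35 minutes can raise polymer content. Before seeding, check the scaffolds by rheology, and label each group with the polymer fraction measured by thermogravimetry on washed, swollen, identically packed pellets.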